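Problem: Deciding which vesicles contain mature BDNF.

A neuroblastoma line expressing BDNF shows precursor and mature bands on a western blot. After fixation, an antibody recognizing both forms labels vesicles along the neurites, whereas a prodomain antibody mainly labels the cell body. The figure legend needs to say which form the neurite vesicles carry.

Apply both antibodies, under identical conditions, to cells that contain proBDNF but no detectable mature BDNF on a reducing blot. Folding or a bound partner may hide the prodomain in fixed vesicles, making precursor look mature. If these cells also have vesicles labeled only by the total antibody, or you have no such control, leave the form unassigned in the legend. If the mismatch accompanies cleavage alone, confirm mature BDNF by blotting isolated vesicles. Masking remains an inference, so check for off-target staining in knockout cells too.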